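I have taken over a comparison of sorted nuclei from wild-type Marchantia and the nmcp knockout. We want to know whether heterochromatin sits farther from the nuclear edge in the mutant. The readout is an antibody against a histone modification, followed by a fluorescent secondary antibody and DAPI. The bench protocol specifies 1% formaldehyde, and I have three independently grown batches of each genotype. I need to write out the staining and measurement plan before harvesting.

This genotype makes me pause over fixation. In DNA FISH, a formaldehyde treatment that works for wild type can abolish a repeat signal in nmcp nuclei, and I would start that experiment at 0.1%. The mechanism is untested, although crosslinks might impede DNA denaturation or probe access.

My readout, however, is an antibody binding a protein. There is no DNA to denature for the assay and no probe to hybridize. Protein immunostaining works at 1% in this material, so I will keep the bench protocol. Cutting the fixative tenfold could sacrifice preservation for no established benefit.

1. I will make 20 mL of 1% formaldehyde using 1.25 mL of 16% stock, then fix both genotypes side by side for the same time at the same temperature.
2. I will quench and wash the tissue, release and sort the nuclei, and attach them to slides as usual.
3. I will permeabilize, block and stain using shared antibody mixes. Each genotype gets a control without primary antibody to show the background.
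4. I will collect image stacks with identical settings and avoid saturation. I will select nuclei by their intact DAPI outlines so that antibody brightness does not decide which ones count.
5. I will check staining quality in both genotypes, then measure the share of each nucleus's signal in concentric shells of equal volume. Measuring DAPI in the same shells will show whether the mark shifts relative to DNA overall.
6. I will record nuclear size and shape, since either could affect the radial profile, and compare genotypes using the independent batches as replicates.

A consistent fall in the outer shell's share would support an inward shift of the marked chromatin. I can go ahead with the harvest at 1%.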